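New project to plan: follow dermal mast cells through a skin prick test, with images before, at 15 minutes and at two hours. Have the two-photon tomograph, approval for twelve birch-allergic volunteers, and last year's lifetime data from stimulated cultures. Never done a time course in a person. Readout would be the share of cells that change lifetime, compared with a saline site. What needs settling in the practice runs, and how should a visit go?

The main thing to settle is whether you can find the same cells once a wheal forms, since swelling pushes them deeper and dims them. Practise with ink marks, vessel and collagen landmarks, and stacks at roughly 5 µm steps. If your approval allows, use a histamine wheal to test the effect of swelling alone.

Set exposure and detection thresholds for the long-lifetime, presumably resting cells, or you'll miss them at baseline and lose nonresponders in the wheal. Even if brighter in culture, they can be two to three times dimmer than short-lifetime cells in skin at 760 nm. Check whether longer scans at the same safe power reveal more.

Also image untreated skin repeatedly to set your threshold for lifetime change. The cultures suggest its direction, but their cutoffs may not transfer.

For each visit, I'd do the following:

1. Confirm antihistamine washout, usually a week, and have medical cover and adrenaline available.
2. Allow 15 minutes to acclimatise, then mark forearm sites at least 3 cm apart.
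3. Take two or three baseline stacks per site, about 2 mm from the planned puncture to avoid lancet damage.
4. Prick birch and saline, staggered by your imaging time, with a histamine control well away.
5. At 15 minutes, photograph the wheal and reimage. Repeat at two hours.

Score cells blind as changed, unchanged or lost, because a vanished cell may be too dim rather than degranulated, and compare sites within each volunteer. If relocation proves unreliable, compare lifetime distributions per site instead. Book visits outside birch season for a quieter baseline.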